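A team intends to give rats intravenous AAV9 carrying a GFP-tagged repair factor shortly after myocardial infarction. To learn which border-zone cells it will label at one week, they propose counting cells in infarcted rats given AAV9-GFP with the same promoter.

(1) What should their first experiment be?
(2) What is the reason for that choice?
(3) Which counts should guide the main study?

(1) Test both vectors, each in about three infarcted rats at the intended dose, route and time, adding healthy reporter rats. On day 7, compare GFP with endothelial, cardiomyocyte and cargo stains in matched regions.

(2) Cargo can transform labeling. A week after mouse stroke and intravenous PHP.eB, about half of GFP-only labeled cells are endothelial, against roughly 1% with NeuroD1-GFP. Rat heart may or may not follow suit.

(3) They should plan from the repair vector's counts, using the reporter as a substitute only if the two agree.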